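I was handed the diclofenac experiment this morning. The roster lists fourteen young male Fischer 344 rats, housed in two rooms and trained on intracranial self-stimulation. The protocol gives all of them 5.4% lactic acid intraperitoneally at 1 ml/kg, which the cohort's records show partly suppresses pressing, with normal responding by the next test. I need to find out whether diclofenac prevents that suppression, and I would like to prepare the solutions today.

Is one concentration reasonable for everyone? I would worry if I were testing both sexes. Fischer 344 females can need only about a third as much acid as males, even with matching baselines, and 5.4% may nearly stop their responding with no full recovery in two weeks. The evidence is slim and other laboratories get mixed results, so I would check that with a low, ascending pilot if females were ever added.

Every rat on this roster is male, however, and the records already show a partial, recoverable effect. I have no second sex to match. I will use the protocol's single concentration and run the experiment normally.

1. I will fit a sigmoid to each frequency-rate curve to get the maximal rate, Rmax, and the frequency at half maximum, EF50. I want both within 15% of their means across five sessions before starting.
2. I will counterbalance vehicle and the diclofenac doses across rats, spreading the orders over both rooms. Sessions with saline in place of acid will show whether diclofenac changes pressing by itself.
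3. I will include ketoprofen as my positive control, giving 3 mg/kg subcutaneously 30 minutes ahead of the acid. I expect its clearest effect on Rmax.
4. On test days, I will collect curves before and after treatment. My scores will be the earlier Rmax minus the later one, and the later log EF50 minus the earlier one. Positive numbers mean depression.
5. I will make the routine check that each rat is back at its original baseline before its next test.
6. I will compare treatments with a repeated-measures analysis of each score, looking for less depression after diclofenac than after vehicle.

My conclusion will apply to males challenged with 5.4% acid, and I will say so in the report. I can go ahead and make one batch.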